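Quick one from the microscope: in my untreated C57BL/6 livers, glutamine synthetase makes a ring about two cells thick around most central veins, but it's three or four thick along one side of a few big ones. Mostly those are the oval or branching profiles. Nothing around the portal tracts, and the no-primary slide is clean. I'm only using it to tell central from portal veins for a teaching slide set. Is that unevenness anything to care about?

No, that is normal. Glutamine synthetase usually occupies one to three layers of hepatocytes around central veins, and the ring is rarely even. Oval or branching profiles are veins cut obliquely or at a junction, so the section passes through more of the positive sleeve on one side and makes it look thicker. With negative portal tracts and a clean no-primary slide, your stain is doing just what you need.

For the teaching set, I would choose fields in this order:

1. Start with a small, round central vein and a portal tract in the same low-power field, so that students see the contrast immediately.
2. Add a closer view of the portal tract showing its bile duct, which confirms the identification independently of the stain.
3. Include one of the lopsided veins as an example of how the plane of section changes what they see.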